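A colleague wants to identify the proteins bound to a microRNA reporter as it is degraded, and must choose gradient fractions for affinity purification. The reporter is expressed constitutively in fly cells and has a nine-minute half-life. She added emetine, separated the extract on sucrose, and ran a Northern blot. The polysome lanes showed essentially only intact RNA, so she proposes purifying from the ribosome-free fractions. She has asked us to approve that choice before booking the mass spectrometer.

This blot cannot justify discarding the polysomes, because ongoing transcription supplies enough intact RNA to obscure fragments there. She should first let existing transcripts decay without replacement. Give actinomycin D at 5 µg/mL for about one half-life, here nine minutes, then add emetine at 100 µg/mL for ten more. Losing signal is the price of a higher proportion of fragments. Since this timing is only a starting point, compare a shorter interval and emetine alone. Then choose fractions containing shortened RNA detected by a 3′ coding probe but not a 5′ one.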